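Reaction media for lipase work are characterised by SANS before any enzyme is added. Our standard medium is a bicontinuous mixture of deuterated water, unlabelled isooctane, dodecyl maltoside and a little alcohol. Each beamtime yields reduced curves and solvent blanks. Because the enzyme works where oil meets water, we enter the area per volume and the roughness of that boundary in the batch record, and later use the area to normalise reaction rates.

1. Fix the background independently and fit I = Kq⁻⁴exp(−q²t²) provisionally, because maltoside headgroups probably add scattering that understates roughness t and overstates area S/V.
2. Check that q⁴exp(q²t²)I flattens beyond the peak, because a persistent shoulder or rise invalidates the model.
3. Compare S/V with 14φ(1−φ)/d, using the peak's period d and the oil fraction φ of oil plus water. A clear excess suggests inflation, which would understate rates per area.
4. Record both values as apparent if the plot flattens. Otherwise, withhold t and omit or flag S/V, since neither is dependable.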